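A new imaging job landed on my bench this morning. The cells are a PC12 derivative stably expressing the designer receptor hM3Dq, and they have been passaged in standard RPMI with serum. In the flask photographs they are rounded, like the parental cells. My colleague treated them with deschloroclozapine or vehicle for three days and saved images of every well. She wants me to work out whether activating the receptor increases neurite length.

The receptor is hM3Dq, which was engineered to respond to a synthetic drug and is essentially insensitive to the transmitters these cells release. Had it been D1, their own dopamine could have driven outgrowth, and I would want antagonist during culture, followed by washout and reserpine during the assay. Here the cells have no supply of the activating ligand, and their rounded shape fits that. I will use the images as they are, measure neurite length per cell, and report treated minus vehicle.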